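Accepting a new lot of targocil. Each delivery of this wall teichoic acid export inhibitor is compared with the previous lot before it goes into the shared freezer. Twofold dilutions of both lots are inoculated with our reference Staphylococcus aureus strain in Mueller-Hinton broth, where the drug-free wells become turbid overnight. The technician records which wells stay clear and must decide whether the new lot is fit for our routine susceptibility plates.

1. Check the drug-free wells. Broth potency can mislead when applied to non-multiplying cells in serum, where targocil may leave teichoic acid elevated and the polymer must be measured. These cells grow in broth, so growth inhibition reports the activity we need.
2. Read each lot's lowest clear concentration, which is its minimum inhibitory concentration.
3. Accept the lot if the values agree within one twofold dilution, the usual variation of this assay. Polymer extraction and comparison with other inhibitors would add nothing to this decision.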